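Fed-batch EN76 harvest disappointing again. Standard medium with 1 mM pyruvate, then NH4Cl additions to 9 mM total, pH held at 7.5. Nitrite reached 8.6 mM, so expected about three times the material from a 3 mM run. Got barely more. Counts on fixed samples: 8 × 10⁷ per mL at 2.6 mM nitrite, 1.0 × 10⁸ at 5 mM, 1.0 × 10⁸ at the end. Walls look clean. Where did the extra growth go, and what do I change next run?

The extra cells were most likely never made. Growth stopped at around 3 to 5 mM nitrite, and the existing cells kept oxidizing ammonia without dividing, so nitrite overestimated your harvest. Your counts and pellet agree, which argues against harvest losses. My best bet is that pyruvate ran short, since you tripled the ammonium and nothing else.

I'd consider the causes in this order:

1. Pyruvate was used up. It protects the cells by scavenging hydrogen peroxide and is consumed in doing so, so demand grows with the ammonia oxidized. Supply at least half as much pyruvate as total ammonium, including feeds, so 4.5 to 5 mM for your 9 mM. That's a working recipe, as the exact minimum is unknown. Check purity, since pyruvate encourages bacteria.
2. Inorganic carbon ran low. Air sparging strips CO2, and NaOH doesn't replace it. Titrate with sodium bicarbonate, or add about 0.5% CO2 to the gas with pH control running. Move this down the list if you already do either.
3. Trace metals became limiting, particularly copper or iron. Add one more standard dose of trace elements and FeNaEDTA at about 2 mM nitrite. Avoid a large excess, since copper becomes toxic.
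4. Ammonia or nitrite inhibited growth. Keep residual ammonium around 1 to 2 mM with small feeds. Nitrite is unlikely to stop EN76 at these levels, and can only be lowered by dilution or medium exchange.

To separate these, take culture at about 2.5 mM nitrite and split it into duplicate buffered bottles, all fed ammonium. Compare no supplement, pyruvate, bicarbonate, metals and all three together. Alongside, grow cells in fresh medium with and without 5 mM sodium nitrite. Judge by cell counts, because nitrite production will look healthy either way. If the unsupplemented bottles grow past 10⁸ per mL, suspect CO2 stripping or shear in the reactor.

For the next run, I'd make all three additions and count daily. Your early yield predicts about 2.6 × 10⁸ per mL at 8.6 mM nitrite. If counts flatten while nitrite rises, top up pyruvate promptly, and harvest if they don't recover. If the ceiling stays, harvest 80 to 90% at about 3 mM and refill with warm medium. Three such cycles should give the material you expected from the same ammonium.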